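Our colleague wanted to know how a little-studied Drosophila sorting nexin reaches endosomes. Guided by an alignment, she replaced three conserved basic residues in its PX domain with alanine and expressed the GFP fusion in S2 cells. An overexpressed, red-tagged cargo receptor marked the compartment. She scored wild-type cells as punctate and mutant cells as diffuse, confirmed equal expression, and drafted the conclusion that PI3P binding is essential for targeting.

Mutating a basic cluster all at once is customary, but it can remove a protein contact along with lipid binding. Either loss could give diffuse fluorescence at normal expression.

The PX domain of TKS5 shows how misleading this can be. Its R42A/R93A mutant leaves endosomes, yet R42A, which eliminates detectable lipid binding, reduces recruitment only slightly and spares association with MT1-MMP. It is R93A that eliminates association and recruitment, while leaving lipid binding largely intact.

I would ask for the following work, with priority on the first two items.

1. Split the triple mutant into single substitutions. The alignment only suggests what each residue does, and the TKS5 assignments cannot simply be transferred to a fly protein.
2. Assay each for lipid binding and co-immunoprecipitation with candidate endosomal partners, using the whole protein and the PX domain alone. Include the cargo receptor, because the marker could be the recruiter. Select mutants that lose just one activity, which also makes gross misfolding unlikely. Confirm negative lipid strips with liposomes, as strips can miss residual binding.
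3. Replace the visual scoring with GFP intensity inside segmented endosomes, so that partial losses register. Compare cells with similar amounts of nexin and receptor, since excess receptor might itself drive recruitment.
4. Film the wild type during acute VPS34 inhibition. In mammalian cells, 6 µM SAR405 works within 15 minutes, but verify depletion in S2 cells with a PI3P probe. A reporter for another lipid should remain in place.
5. If a transmembrane partner emerges, delete its cytosolic tail in cells lacking the native copy, which could otherwise conceal the effect.

She can claim both inputs if the selective mutants and independent perturbations agree. The functions may prove inseparable, and co-immunoprecipitation will not establish direct contact. For now, the draft should say that targeting requires an intact PX domain and that the role of PI3P is unresolved.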